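Fungal mating assays aim to measure cell fusion by counting colonies that inherit both parents' drug resistances. A colony, however, must also grow. Some mutants fuse normally under the microscope but score poorly, probably because their fusion products stop growing or die. Counting survivors underestimates how often an event occurred.

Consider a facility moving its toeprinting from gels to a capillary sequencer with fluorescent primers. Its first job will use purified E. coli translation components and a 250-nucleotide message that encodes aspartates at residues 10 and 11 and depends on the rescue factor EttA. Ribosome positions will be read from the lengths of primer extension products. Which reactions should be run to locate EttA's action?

A peak is also a count of survivors. Meeting the obstacle is the equivalent of fusion, and remaining attached to block extension is the equivalent of growth. Since ribosomes probably fall off at some acidic motifs, a simple comparison with and without EttA may miss the site, whatever the detector.

Whereas fusion can be watched directly, these ribosomes need capturing. The ATPase-deficient mutant EttA-EQ2 can retain them at the motif, besides trapping some at the start codon. Set up six reactions: buffer, active EttA and EttA-EQ2, each with the native message and a version carrying asparagines at 10 and 11. Use 5 µM protein initially, and check peak positions on the new instrument against a sequencing ladder and a retapamulin initiation control. A captured complex should give an internal peak with EttA-EQ2 that disappears on the asparagine version.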